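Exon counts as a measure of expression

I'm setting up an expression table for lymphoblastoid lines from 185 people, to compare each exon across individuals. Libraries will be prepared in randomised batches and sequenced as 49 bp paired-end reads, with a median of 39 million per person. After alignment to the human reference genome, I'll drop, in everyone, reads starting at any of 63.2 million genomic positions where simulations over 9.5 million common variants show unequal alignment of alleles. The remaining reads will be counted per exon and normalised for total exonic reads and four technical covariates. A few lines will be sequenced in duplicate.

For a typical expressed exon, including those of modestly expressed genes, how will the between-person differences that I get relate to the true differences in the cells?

What I am counting is the number of alignable fragments from an exon relative to the library's exonic total. That responds to transcript abundance and exon inclusion, but also to length, mappability and base composition. Those last properties are largely shared between people, and the filter removes the main exception, which is genotype-dependent alignment at common variants.

My first concern is whether the filter discards too much. The 63.2 million positions amount to roughly 2% of the genome, although losses will be uneven. Because the same positions go in everyone, an exon losing a tenth of its start sites is simply a slightly shorter exon in every person, and the ratios between people are preserved. Even that loss raises counting noise by only about 5%, and it would take a 75% loss to double it. Some short or highly polymorphic exons, such as those in HLA genes, could suffer that badly, but a typical exon will not. Weak expression does not itself increase the fraction removed.

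Next I ask what I would see if the cells did not differ at all. There would still be sampling scatter, roughly 10% at 100 reads and 22% at 20 reads, plus some library variation. That can hide small differences in modestly expressed exons, but it does not systematically favour particular people. Randomised batches and covariate adjustment limit the preparation effects, and the duplicates will show how much technical scatter remains.

I therefore expect the between-person differences to track the true differences in relative exon abundance, approximately in proportion, with no material distortion from filtering. Agreement will be close for well-covered exons and noisier for modestly expressed ones, mainly because of their read depth. I would go ahead, applying an ordinary minimum-count threshold after filtering and flagging the few exons that lose most of their reads.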